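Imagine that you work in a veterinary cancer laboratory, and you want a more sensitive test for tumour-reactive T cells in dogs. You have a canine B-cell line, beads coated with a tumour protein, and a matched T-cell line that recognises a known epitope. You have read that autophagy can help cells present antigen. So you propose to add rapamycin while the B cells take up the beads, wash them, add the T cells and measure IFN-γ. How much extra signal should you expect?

You should actually budget for less signal. The drug may well induce autophagy, but IFN-γ reports everything that has happened to both partners in the well. Human B-cell lines treated this way can become poorer stimulators while their survival, bead uptake and MHC-I appear unchanged. Perhaps their stimulatory function suffers, or perhaps some drug survives the washes and reaches the T cells. Neither explanation is established, and the human evidence is itself limited, so you must check your dog cells.

Here is how. Beside every bead condition, load cells with the minimal peptide, which bypasses processing. Use only enough to match the bead response, keeping both below the plateau. Divide treated by vehicle IFN-γ for each antigen, take natural logs, and subtract the peptide value from the bead value. Test that difference against zero over independent experiments.

Suppose both responses halve. The difference is zero, and you have no evidence of altered processing. Provided general suppression acts proportionally on both, only a gap between them points towards processing, and only if labelled-bead uptake cannot explain it.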